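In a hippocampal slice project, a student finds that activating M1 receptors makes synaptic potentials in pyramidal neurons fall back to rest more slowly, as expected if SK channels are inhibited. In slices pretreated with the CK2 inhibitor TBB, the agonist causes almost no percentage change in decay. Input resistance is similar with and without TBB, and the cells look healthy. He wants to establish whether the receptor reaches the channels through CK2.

**Question 1. Has he shown that TBB protects SK channels from the agonist?**

He has not. CK2 inhibitors can prolong EPSPs unaided, including when SK channels are already blocked. After pretreatment, decay may be so slow that losing SK current adds little. Expressing the response as a percentage conceals this altered starting point. Input resistance offers no reassurance, since it can stay constant throughout.

**Question 2. Which experiment would answer his question?**

He should measure SK current itself. Separate slices spend an hour or more in vehicle, 10 μM TBB, 10 μM TMCB (also a CK2 inhibitor) or 100–200 nM Go6976, which tests the rival PKC pathway. He then voltage-clamps cells through a perforated patch, using a potassium-based solution with 80 μg/ml gramicidin. The bath contains 1 μM TTX and 10 μM XE-991 to remove sodium and KCNQ currents.

A 100 ms step from −50 to +10 mV produces an outward tail on return to −50 mV. He measures it before agonist, during agonist and lastly in 100 nM apamin. The share of SK current left in each cell is:

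F = (I_agonist − I_apamin)/(I_baseline − I_apamin)

He compares F for each drug against vehicle, with confidence intervals. A shift toward 1 implicates that drug's target. If the agonist still removes roughly half the current in TBB, as in vehicle, the EPSP result was misleading.

**Question 3. What should he check before generalizing?**

Published findings are mixed, so he should test for the baseline effect himself. That means comparing unnormalized time constants, applying TBB to fresh cells for 20–30 minutes, and repeating the application after apamin. Continued slowing reveals an SK-independent action. He should also ask whether TMCB reproduces the apparent block. Finally, a few cells cannot rule out partial CK2 involvement, somatic recordings may overlook spine channels, and other receptors can use CK2.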